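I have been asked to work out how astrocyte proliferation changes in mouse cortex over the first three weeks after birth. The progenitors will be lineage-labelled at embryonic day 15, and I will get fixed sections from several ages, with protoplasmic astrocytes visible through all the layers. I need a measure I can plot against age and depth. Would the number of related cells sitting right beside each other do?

These pairs arise when a division leaves two nuclei together, but a fixed section won't tell me when that happened. Such doublets account for roughly a fifth of labelled protoplasmic astrocytes from day 4 to day 21, while proliferation drops. Counting them would exaggerate late division and mask its concentration in upper layers. Stalled sisters are the likely reason, although some could be binucleate cells. I'll plot the EdU-positive or Ki67-positive fraction by age and depth, and give doublets their own graph describing arrangement only.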